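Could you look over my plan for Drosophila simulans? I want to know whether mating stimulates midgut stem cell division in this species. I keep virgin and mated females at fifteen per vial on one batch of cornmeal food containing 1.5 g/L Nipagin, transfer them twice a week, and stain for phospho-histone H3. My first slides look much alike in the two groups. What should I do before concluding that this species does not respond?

Check the virgins' food first. Their vials can grow microbial slime despite preservative, probably because no larvae churn the surface. The resulting gut stress raises division in your controls and can hide a mating response.

Inspect daily for a glossy or sticky film. If it appears, double Nipagin to 3 g/L for both groups, match the solvent, and transfer every one or two days. This dose rests on bench experience, so confirm that your species survives and lays normally. Then repeat the staining, and consider a null only once surfaces stay clean and virgin counts are low.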